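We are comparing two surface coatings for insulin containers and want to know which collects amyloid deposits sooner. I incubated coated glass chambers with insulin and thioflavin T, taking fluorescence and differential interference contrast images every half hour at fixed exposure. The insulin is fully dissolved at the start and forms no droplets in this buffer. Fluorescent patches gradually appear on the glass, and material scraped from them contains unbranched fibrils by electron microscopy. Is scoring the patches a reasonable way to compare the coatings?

Set one intensity threshold from your earliest frames and dye-only chambers, and apply it to every background-subtracted image. Use a blank for each coating, since surfaces can differ in their own fluorescence. Then plot the fraction of the surface above threshold against time.

Brightness scoring gets into trouble when a sample begins as liquid condensates. Those take up thioflavin T and shine while still fresh, and they can look just the same after fibrils have formed. Such samples need a bulk fluorescence half-time. Your insulin starts dissolved and never makes droplets, so that source of early signal is missing. A patch appearing on previously dark glass is new dye-binding material, and you have already found fibrils in it.

Go ahead with the comparison. Choose a minimum patch size and a coverage level that defines onset, keep both the same for the two coatings, and record when each chamber passes that level. Average fields within a chamber and use independent chambers as replicates. Describe the result as the time to detectable surface deposition.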